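An ecologist would naturally read a forest score of 40 as 40% tree cover. In consensus maps, however, the score also falls when the source maps disagree. A species living in badly classified country can then seem to avoid almost every habitat. A number with two inputs has been interpreted as if it had one.

**Exercise.**

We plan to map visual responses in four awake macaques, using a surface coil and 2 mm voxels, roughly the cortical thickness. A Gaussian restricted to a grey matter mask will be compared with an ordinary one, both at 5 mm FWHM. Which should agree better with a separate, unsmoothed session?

**Solution.** Adding the mask changes two things at once, and a score sensitive to both cannot say which earned it. Agreement is our forest score, faithful anatomy our tree cover, and the amount of averaging our hidden input. We should suspect that masking will win partly by blurring less, although this needs checking in macaques.

A masked kernel averages fewer voxels at the same FWHM, especially in cortex one voxel thick. Filter unit-variance white noise on each animal's grid and compute N = 1/output variance. Narrow the ordinary Gaussian until median grey matter N matches, then score it alongside unsmoothed data. A benefit of masking should survive that matching. If neither filter beats no smoothing, report only that one harms agreement less.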